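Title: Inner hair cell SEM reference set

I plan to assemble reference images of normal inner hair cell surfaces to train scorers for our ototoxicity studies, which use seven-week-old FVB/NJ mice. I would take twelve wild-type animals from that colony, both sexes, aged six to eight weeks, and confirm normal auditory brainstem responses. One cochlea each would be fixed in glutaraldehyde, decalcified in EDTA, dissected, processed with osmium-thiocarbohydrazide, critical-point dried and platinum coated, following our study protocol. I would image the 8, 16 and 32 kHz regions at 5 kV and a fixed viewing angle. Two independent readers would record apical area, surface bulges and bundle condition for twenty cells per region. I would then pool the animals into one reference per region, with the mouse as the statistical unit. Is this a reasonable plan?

A useful reference should show what a healthy cell looks like after the same handling your study specimens receive, so I considered where the two could diverge.

The animals are a good match. FVB/NJ mice carry a retinal degeneration allele, but that does not imply cochlear damage, and young adults generally hear well. Inner hair cell bundles are mature by six weeks, so pooling six to eight weeks is unlikely to blend developmental stages, and it brackets your study age. Brainstem testing exposes the cells to anesthesia and sound, but ordinary threshold measurements are unlikely to alter their surfaces. Normal thresholds can conceal some synaptic loss, which is outside what you are scoring.

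The cell's most vulnerable interval falls between loss of circulation and arrival of fixative. An oxygen-starved or osmotically stressed hair cell can form apical blebs within minutes, and these could resemble drug injury. That would matter greatly if you were claiming that bulges exist in living cells, or comparing different preparation methods. Here you are following the study protocol and recording bulges in healthy ears, so scorers will learn the background against which they must judge damage. The long wait in EDTA comes after glutaraldehyde fixation, when the cell can no longer respond.

Critical-point drying will shrink the apical surface, and osmium and platinum will slightly thicken stereocilia. Your areas will therefore differ from living dimensions, but study specimens undergo the same changes. The fixed viewing angle limits differences in foreshortening, and separate references for each frequency region preserve the normal gradient along the cochlea. Twelve mice will not define rare extremes, but should adequately illustrate typical appearances for training.

I would go ahead as planned. I am fairly confident that the risk of a misleading reference is low, because the colony, age and preparation all match the specimens your scorers will assess.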